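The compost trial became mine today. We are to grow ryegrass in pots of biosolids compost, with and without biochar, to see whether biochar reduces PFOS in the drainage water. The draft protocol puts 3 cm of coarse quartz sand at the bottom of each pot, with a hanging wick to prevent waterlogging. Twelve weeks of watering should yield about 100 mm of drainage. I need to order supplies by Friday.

Normally I would just compare leachates, but both treatments could look clean because drained sand holds PFOS at its air-water interfaces. Allowing around 65 mm of drainage for every centimetre, my bed needs nearly 200 mm, twice what I will collect. That figure is only loosely established, but I need a delay nearer 10 mm. I will order fine stainless mesh and perforated supports instead. As that arrangement is untested, I will trickle PFOS and a conservative tracer through it, wick included, under unsaturated flow. At harvest I will extract everything beneath the compost, with its water, and count that PFOS as released.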